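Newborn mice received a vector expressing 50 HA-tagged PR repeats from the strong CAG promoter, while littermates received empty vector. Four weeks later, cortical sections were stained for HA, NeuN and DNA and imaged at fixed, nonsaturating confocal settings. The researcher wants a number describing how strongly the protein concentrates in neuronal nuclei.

The usual approach reads background-corrected fluorescence as protein concentration, and its flaw is that antibodies report only accessible epitope. That matters for polyPR hundreds of repeats long expressed from an endogenous promoter. There, tag and repeat stains can both fail, and expression must be established from transcripts and an immunoassay on denatured lysate.

These mice, however, express 50 repeats from a strong promoter. Short, overexpressed polyPR can be stained, so ordinary image measurement is appropriate.

Mean intensity in a compartment arises as I = B + kC, where B is background, C is protein concentration, and k combines labeling and detection efficiency. Empty-vector neurons have C = 0, so they supply B for each compartment. Subtraction leaves kC. Assuming similar k in nucleus and cytoplasm, division cancels it:

R = (I_nucleus − B_nucleus) / (I_cytoplasm − B_cytoplasm).

Outline nuclei using DNA and cell bodies using NeuN, then calculate R for HA-positive neurons. Values above one indicate nuclear enrichment. Where cytoplasmic signal is at background, score the cell as having only nuclear signal, because the ratio becomes unstable. Summarize by mouse. The existing images are sufficient.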